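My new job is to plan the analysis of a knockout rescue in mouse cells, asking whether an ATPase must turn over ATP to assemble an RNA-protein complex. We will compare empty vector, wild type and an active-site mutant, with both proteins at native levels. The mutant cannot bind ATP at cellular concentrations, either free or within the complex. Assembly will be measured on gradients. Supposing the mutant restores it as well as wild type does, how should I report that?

I should do the usual rescue analysis and, if the mutant matches wild type, report that this enzyme's catalysis is dispensable for assembly.

I would hesitate with a mutant that still bound ATP. Such a protein may split one molecule and keep the products, looking inactive in a steady-state assay while supplying all the chemistry a particle needs. That would call for a single-turnover assay that counts bound ADP. But ours cannot bind ATP at the concentrations in a cell, even inside its complex. It cannot split what it does not bind, so a hidden turnover could not explain rescue.

That leaves the routine work.

First, I will confirm by immunoblot that the cultures used for the experiment have no endogenous protein. Any recovery must come from the construct.

Second, I will run both rescued lines beside the parental cells on that blot, to document native expression in the same samples that go onto the gradients.

Third, I will grow and harvest parental, empty-vector, wild-type and mutant cells together, and load equal amounts of extract. The empty vector sets the baseline, and wild type shows how much recovery the system allows.

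Fourth, I will follow one core component across each gradient and calculate the assembled fraction as its signal in the complete complex divided by its total signal. Relative rescue is then (mutant − empty vector)/(wild type − empty vector).

Fifth, I will repeat this with independent cultures and give the uncertainty, so that readers can distinguish full from partial rescue.

The wording should stay with what I measure, which is assembly, and with this enzyme, since other ATPases may act in the same pathway. If the mutant restores the assembled fraction as supposed, I will write that ATP hydrolysis by this enzyme is not required to assemble the complex in these cells.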